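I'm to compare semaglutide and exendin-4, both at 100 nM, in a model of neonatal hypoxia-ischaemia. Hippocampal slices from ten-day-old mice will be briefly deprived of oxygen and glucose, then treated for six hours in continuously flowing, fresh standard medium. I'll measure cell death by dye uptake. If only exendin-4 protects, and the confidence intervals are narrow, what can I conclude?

Matched doses of unlike drugs make me wary, since a side effect peculiar to one can cancel its benefit. In injured pups, semaglutide can cause lasting hypoglycaemia and deaths at a dose where exendin-4 doesn't, probably hiding protection. A null there calls for blood glucose readings and a lower dose with glucose support.

For that to happen, though, the drug must act on the body's regulation of blood sugar. My slices have no pancreas, liver or circulation. Their glucose comes from the reservoir, identically in every group.

I could take the result as it stands: at this concentration and time, exendin-4 protects slices and semaglutide offers little or nothing. I'll run it as planned.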